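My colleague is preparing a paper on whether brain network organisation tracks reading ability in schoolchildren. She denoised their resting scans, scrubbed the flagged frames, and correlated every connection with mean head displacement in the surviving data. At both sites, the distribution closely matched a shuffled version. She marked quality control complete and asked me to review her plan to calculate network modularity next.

The sign-off is premature. Her motion average ignores scrubbed frames, so connectivity could still depend on how many each child lost, and modularity could inherit that dependence.

She should repeat her within-site test using the scrubbed count and the proportion retained, seeking the conventional overlap of more than 95% between observed and shuffled densities for all three measures. If any fails, she should revisit denoising, consider excluding children with extreme losses, and retest. Needing many exclusions would argue for different denoising. She should settle this before examining reading scores.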